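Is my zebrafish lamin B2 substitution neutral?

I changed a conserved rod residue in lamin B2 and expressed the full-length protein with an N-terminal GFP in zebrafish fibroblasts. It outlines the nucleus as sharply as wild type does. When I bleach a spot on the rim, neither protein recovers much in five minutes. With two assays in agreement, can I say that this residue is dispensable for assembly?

A bright, slowly recovering rim arises both from polymerization and from the farnesyl group that ties lamin B2 to the membrane. That tether can make a poorly assembling mutant pass both your assays for the same reason.

Before deciding, change the cysteine of the C-terminal CaaX motif to serine in both wild type and mutant, which prevents farnesylation. Express all four constructs at similar levels in your fibroblasts. Score localization in about 200 cells each at 24 and 48 hours, then bleach the rim, nucleoplasm and cytoplasm separately.

The crucial comparison is untethered mutant against untethered wild type, compartment by compartment, because losing the tether itself weakens the rim. Extra mobility or cytoplasmic signal seen only in that pair suggests that the anchor was compensating for a defect. Check assembly with purified protein too, since the cells' own lamins can also cover for a mutant.

The evidence for this masking is thin and comes from a fly lamin, so your four constructs will test whether it applies in fish. For now, report no detected difference in the farnesylated protein, with masking still possible.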